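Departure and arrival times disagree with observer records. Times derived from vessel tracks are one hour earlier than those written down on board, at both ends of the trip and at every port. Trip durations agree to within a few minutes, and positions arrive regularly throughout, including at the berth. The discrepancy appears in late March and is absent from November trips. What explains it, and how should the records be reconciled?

This is almost certainly daylight saving time. The tracks are probably in UTC, while observers write down local clock time. In the UK, Ireland and mainland Portugal, these agree in winter but differ by an hour from the last Sunday in March to the last Sunday in October. That shifts both ends of a trip and leaves its duration unchanged.

1. Confirm by plotting the difference against date. It should jump to one hour on the March changeover and return to zero in late October.
2. Keep the original entries, and convert observer times to UTC using a named zone such as Europe/London, which handles each year's dates. In R, use lubridate's force_tz to assign the local zone, then with_tz to convert.
3. Inspect trips spanning a clock change, especially entries between 01:00 and 02:00 on the October changeover, since that hour occurs twice.
4. Convert haul times too, and redo any joins by date, because events just after local midnight move to the previous day.

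The remaining differences should be a few minutes. If some trips are still an hour out, check whether that observer was already using UTC. Adding a time zone box to the form will prevent a repeat.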